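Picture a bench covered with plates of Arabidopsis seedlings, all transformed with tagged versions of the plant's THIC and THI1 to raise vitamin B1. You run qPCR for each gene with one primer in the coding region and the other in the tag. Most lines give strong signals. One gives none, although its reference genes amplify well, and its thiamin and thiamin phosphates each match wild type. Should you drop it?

You would hesitate if your primers counted native transcripts too. Then both totals can look ordinary despite a more than tenfold rise in free thiamin, apparently because the resident genes quiet down, even THI1 with no riboswitch. That is why we judge by transgene-specific transcripts and individual vitamers. But look where your second primer sits. Native transcripts have no tag, so you have already measured the transgenes alone, and the chemistry agrees. Take the result at face value. Record the line as not expressing, possibly silenced, and drop it.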